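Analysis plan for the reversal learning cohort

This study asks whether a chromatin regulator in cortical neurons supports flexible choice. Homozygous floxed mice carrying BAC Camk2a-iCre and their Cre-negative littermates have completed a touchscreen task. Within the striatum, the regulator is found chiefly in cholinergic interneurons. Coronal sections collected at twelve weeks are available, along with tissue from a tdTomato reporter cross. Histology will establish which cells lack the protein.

Treat striatal cholinergic interneurons as knocked out until counts show otherwise. The BAC iCre driver recombines in approximately 80% of them, so efficient deletion should remove 80–90% of regulator-positive striatal nuclei even if the interneurons persist. Verifying cortex alone would miss a second possible cause of any learning deficit.

We will label all tissue for choline acetyltransferase (ChAT). Controls will supply f, the fraction of regulator-positive cells containing ChAT. Reporter tissue will supply r, the fraction of ChAT cells containing tdTomato. We will measure r in every subregion analyzed, since existing support is slight and covers only juvenile rostral dorsal striatum.

The predicted knockout-to-control ratio is 1 − f × r, assuming protein clearance and no deletion in other expressing cells. We will compare it with the observed ratio of nuclear densities at matched levels. ChAT density will be analyzed separately, with preserved density indicating that the neurons survived.

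If both populations lose the regulator, we will withhold a cortical interpretation until the task is repeated after cortical viral Cre injection.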